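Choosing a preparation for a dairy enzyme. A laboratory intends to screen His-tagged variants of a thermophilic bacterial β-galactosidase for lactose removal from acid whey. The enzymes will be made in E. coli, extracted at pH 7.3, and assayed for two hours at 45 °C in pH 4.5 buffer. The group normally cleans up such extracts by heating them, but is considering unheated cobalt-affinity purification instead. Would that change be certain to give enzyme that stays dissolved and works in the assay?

The assay lies almost three pH units below the extraction buffer, and neither preparation has been tested there. The answer is no, because affinity purification cannot rescue an enzyme that is itself insoluble at pH 4.5.

The concern about heating is reasonable. A preparation enriched by heat at neutral pH can look excellent on a gel and then largely precipitate in acid, spoiling a screen. This is known from a passing observation on one archaeal reductase, for which unheated affinity purification does give soluble, active enzyme at pH 5.5. Whether heat damage or leftover host material is responsible is unknown. Neither the failure nor the cure can be assumed for a β-galactosidase, so the group should spend a few hours testing its usual preparation first.

1. Heat and clarify an extract of the parent enzyme, and divide an aliquot in two.
2. Bring one half to the final assay buffer and pH 4.5. Dilute the other by the same factor at pH 7.3.
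3. Keep both at 45 °C for two hours.
4. Centrifuge, and compare equivalent amounts of each supernatant and pellet by SDS-PAGE. Locate the enzyme band, because a visible pellet may consist largely of host material.
5. Assay the acidic supernatant on lactose to confirm activity.

If the enzyme remains dissolved and active, heating is adequate, and any host precipitate can be spun out.

If it pellets only in acid, affinity purification is the first thing to try. Bind filtered, unheated extract to cobalt resin, wash and elute. Desalt an imidazole eluate, since imidazole resists acidification, and repeat the five-step comparison using this material in place of the heated extract.

If the purified enzyme also pellets, or if the neutral control does, change the pH, salt or enzyme concentration. Adopt the resin only if the heated enzyme pellets in acid and the purified one stays soluble.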